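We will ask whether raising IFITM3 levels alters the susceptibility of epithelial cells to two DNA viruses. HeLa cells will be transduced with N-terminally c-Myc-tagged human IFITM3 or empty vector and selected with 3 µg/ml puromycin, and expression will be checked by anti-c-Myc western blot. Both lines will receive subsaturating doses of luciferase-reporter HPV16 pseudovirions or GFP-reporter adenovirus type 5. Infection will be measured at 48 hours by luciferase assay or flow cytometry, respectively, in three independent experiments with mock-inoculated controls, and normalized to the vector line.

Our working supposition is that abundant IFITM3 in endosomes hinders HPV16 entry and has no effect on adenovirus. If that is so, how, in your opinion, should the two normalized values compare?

My first question is what separates the two lines besides IFITM3. Both undergo transduction and puromycin selection, so those effects should largely cancel. Endogenous IFITM3 in the vector line could narrow the contrast, but overexpression should comfortably exceed it in unstimulated HeLa cells.

The readouts cancel errors less evenly. Luciferase sums over the well, whereas flow cytometry gives a fraction of cells, so slower growth of the IFITM3 line would selectively lower the HPV16 value, especially as HPV needs mitosis for nuclear entry. To mimic a twofold restriction, though, the line would need a substantial growth defect. I have little reason to expect that over 48 hours in established, equally seeded lines, and a cell count would reveal it.

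I also wonder whether percent GFP-positive could hide an adenovirus effect. It could near saturation, but these doses are subsaturating, so a meaningful entry block should register.

If the supposition holds, I expect the normalized HPV16 value to be clearly below 1 and the adenovirus value to be close to 1, making HPV16 the lower of the two. The supposition does not fix the size of that gap, and an HPV16 value at or above 1 with confirmed expression would count against it.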